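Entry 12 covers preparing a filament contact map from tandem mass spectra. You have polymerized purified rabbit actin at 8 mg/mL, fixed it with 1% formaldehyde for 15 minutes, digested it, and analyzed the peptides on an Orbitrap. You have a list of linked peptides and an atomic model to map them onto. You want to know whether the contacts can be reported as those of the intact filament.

Validate the preparation before interpreting the list. Formaldehyde at cell-fixing strength can disrupt purified assemblies and clump their proteins in 10 minutes or less. Digestion hides that damage, and agreement with the model will not reliably expose it. Around four links in five may still fit a known structure in a damaged sample.

1. Replace the reagent, since this matters most. Use the NHS ester BS³, freshly dissolved in amine-free buffer at about pH 7.4. At 1-10 mM, it typically preserves overall shape, as judged by small-angle X-ray scattering (SAXS), for up to an hour.
2. Work out the dose. Molar excess = reagent (mM) × protein mass (kDa) ÷ protein concentration (mg/mL). For 42 kDa actin, 1 mM is about fivefold and 2 mM about tenfold. Begin near 1 mM for 30 minutes, then add Tris, pH 8, to 20-50 mM.
3. Where formaldehyde is required, drop to 0.1% and stop at 10-20 minutes with 500 mM Tris, pH 8. Shape largely survives that window but drifts afterward. Budget for two- to sevenfold fewer identifications than at 1%, and switch chemistry before adding more.
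4. Follow a pilot time course on a denaturing gel beside untreated actin. Do not heat formaldehyde samples. Keep the lightest treatment that gives sufficient linkage.
5. Spin down untreated filaments and cross-link the supernatant in the same way. This supplies a time-matched background for unassembled protein.
6. Compare background-subtracted SAXS curves of treated and untreated filaments. Discard conditions that wash out oscillations or add intensity below q ≈ 0.5 nm⁻¹, where q is the scattering vector. A q⁻⁴ upturn points to large, dense aggregates.
7. Set aside links also detected in the supernatant, then test the remainder against a Cα separation limit of about 30 Å.

Few proteins underpin these doses, so confirm them for actin through step 6. Passing that check does not guarantee unchanged local structure or function.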